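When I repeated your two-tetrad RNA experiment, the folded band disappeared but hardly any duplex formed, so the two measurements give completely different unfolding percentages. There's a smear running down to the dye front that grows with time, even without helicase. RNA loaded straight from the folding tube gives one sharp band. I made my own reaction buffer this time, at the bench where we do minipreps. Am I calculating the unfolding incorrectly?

Your calculation probably isn't the problem. A smear that grows without helicase points to degradation, most likely from miniprep RNase A in your buffer. Degraded RNA leaves the folded band without forming duplex, so neither percentage is reliable.

Remake the buffer with fresh RNase-free stocks, using clean pipettes and filter tips away from that bench. Autoclaving won't reliably remove RNase A.

To confirm, incubate RNA alone in old buffer, new buffer and folding buffer for your longest time point. Only the old buffer should give a smear. If none does, add the trap strand, ATP and stop solution individually, and replace whichever causes it. An RNase inhibitor at 1 U/µL is useful insurance.

Then repeat, calculating duplex divided by duplex plus folded RNA, and check that their sum stays constant.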